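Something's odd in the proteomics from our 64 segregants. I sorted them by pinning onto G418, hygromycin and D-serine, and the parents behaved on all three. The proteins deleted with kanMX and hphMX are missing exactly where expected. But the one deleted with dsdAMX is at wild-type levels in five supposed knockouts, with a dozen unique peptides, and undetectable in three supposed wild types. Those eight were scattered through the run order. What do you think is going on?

I think the D-serine scoring was wrong for those eight and the proteomics is right. Plate calls for dsdAMX can be much less reliable than those for antibiotic markers. A dozen unique peptides is strong evidence that the gene is present, and sample swaps should have disturbed the kanMX and hphMX matches too.

Pinning onto D-serine can fail in both directions, though the exact cause is uncertain. Heavy inocula may grow on carried-over nutrients, and dsdA-positive neighbors break down D-serine and release ammonia, which could let wild types pass. True knockouts may fail through a light transfer, or because an auxotrophy or slow growth holds them back on minimal medium. The parents won't necessarily reveal either problem, and opposite errors cancel in the segregation ratio. Check whether your five sat beside strong growers.

Run PCR on all 64 stocks and both parents, testing for a cassette junction and the intact ORF. If it agrees with the protein, relabel the eight and keep the data, recording both calls. Both products from one isolate would suggest a mixed colony or an extra copy of the locus, so streak it out and retest. If PCR supports the original calls, trace the lysates, and check the three supposed wild types for low overall signal.

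Next time, spot dilute, washed cells well apart, include a matched plate with a usable nitrogen source and no D-serine, and score at two days. Leave ammonium out of the selection plates, because it represses D-serine uptake. Keep typing this locus by PCR until your plate calls match it across all genotypes.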